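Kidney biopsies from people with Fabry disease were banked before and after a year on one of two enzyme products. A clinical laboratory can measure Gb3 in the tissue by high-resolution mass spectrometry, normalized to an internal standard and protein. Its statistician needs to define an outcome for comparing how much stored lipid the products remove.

The customary outcome is total Gb3 after treatment divided by total Gb3 before, but this understates differences whenever part of the pool cannot respond. In Fabry mouse kidney, species with one or two extra ceramide hydroxyls behave that way. Whether human kidney does needs checking.

Let h be the unresponsive share at baseline, and r the fraction of the remainder surviving treatment. Because the species add together,

total fraction remaining = h + (1 − h)r.

Suppose h is 0.5. Products with r values of 0.1 and 0.4 then give 0.55 and 0.70, so a fourfold difference appears as about 1.3-fold. Measuring the responsive class alone recovers r.

The laboratory should therefore acquire non-, mono- and di-hydroxylated Gb3, spaced by 15.9949 Da, across about C16–C26, including unsaturated forms. It should assign classes beforehand and calculate after/before for each class in each patient.

If the hydroxylated ratios stay near one, compare products by the ratio of geometric means of the non-hydroxylated fractions remaining, with a confidence interval. Report the other classes and the total regardless, because they describe continuing storage.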